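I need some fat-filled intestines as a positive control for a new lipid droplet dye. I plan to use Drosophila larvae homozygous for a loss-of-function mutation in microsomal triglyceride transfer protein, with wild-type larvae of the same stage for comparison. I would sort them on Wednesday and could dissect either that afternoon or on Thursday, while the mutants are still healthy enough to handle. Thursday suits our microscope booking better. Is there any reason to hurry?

No, Thursday is fine. The case that demands speed is inducing dominant-negative dynamin in the absorptive cells of the second instar fly gut. There, lipid droplets take over most of the posterior midgut within 6 hours of induction and are all but gone after a day, so an overnight wait loses the positive signal.

Your larvae carry a mutation in microsomal triglyceride transfer protein, which they need to produce the lipoproteins that carry fat away from the intestine. These mutants have loaded guts, and there is no induction to time. Sorting them on Wednesday doesn't switch anything on, so the hours between sorting and dissection are not a treatment period.

Keep the mutants and wild-type larvae on the same food at the same temperature, and match their stages as you intended. Dissect, fix and stain the two groups together, then image the same region of the midgut with identical settings so that you can judge the dye fairly. Keep your microscope booking and dissect on Thursday.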